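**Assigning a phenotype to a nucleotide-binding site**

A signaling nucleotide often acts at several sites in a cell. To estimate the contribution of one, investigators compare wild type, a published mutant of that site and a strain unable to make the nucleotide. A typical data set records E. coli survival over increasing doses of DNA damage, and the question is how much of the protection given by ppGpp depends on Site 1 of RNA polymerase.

A mutant reveals a site's full contribution only if the site has stopped working. The traditional Site 1 allele (β′ R362A R417A K615A, ωΔ2–5), designed from low-resolution structures, leaves most of the guanine pocket intact. Its mild sensitivity makes a dominant route look minor. Residual binding is the plausible, though unconfirmed, explanation.

1. Sort contacts in the elongation complex structure into base, sugar and phosphate groups, and note which your allele spares.
2. Remove guanine recognition, packing and a backbone contact with β′ K615A I619A D622A Q623A. Leave ω intact.
3. Verify loss of binding by titrating purified wild-type and mutant elongation complexes against 0.1 µM radiolabeled ppGpp and spotting onto nitrocellulose.
4. Repeat the survival series. Expect the pocket mutant to approach ppGpp-null sensitivity.
5. Confirm that the mutation adds no sensitivity in a ppGpp-null background, since this polymerase itself pauses less.

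These expectations apply to ultraviolet light, nitrofurazone, 4-nitroquinoline 1-oxide and phleomycin. Other agents need testing. At other binding sites, targeting base contacts is a hypothesis to check by measuring binding.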